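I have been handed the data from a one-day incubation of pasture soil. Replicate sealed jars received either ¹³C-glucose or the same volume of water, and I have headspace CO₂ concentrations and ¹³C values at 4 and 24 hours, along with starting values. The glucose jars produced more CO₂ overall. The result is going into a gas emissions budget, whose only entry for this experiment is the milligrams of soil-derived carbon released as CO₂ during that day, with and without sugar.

The essential step is to split the CO₂ by source, because the total includes carbon from the sugar. With A as the atom% ¹³C of the glucose or of the respired CO₂, I need:

Native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

Do I need anything beyond the gas data? I would if I were being asked how fast the organic matter was decomposing. Microbes can switch to respiring glucose while still breaking down organic matter for its nitrogen, so native CO₂ can fall while gross nitrogen mineralisation rises. That question calls for parallel jars with ¹⁵N pool dilution.

But this budget asks only for carbon released as CO₂ during the incubation. The gas is the quantity of interest, and I am not using it as a proxy for anything. No nitrogen result could change the entry, so ordinary partitioning is sufficient.

My steps are these:

1. I will convert concentrations to milligrams of CO₂-C per kg dry soil, using headspace volume, temperature, pressure and soil mass.
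2. I will subtract the CO₂ and ¹³C present at sealing, which gives the amount and isotope content of what was respired.
3. I will apply the formula to each glucose jar at both times, taking A_control from the water jars.
4. I will calculate carbon priming as native CO₂ in the amended jars minus CO₂ in the controls.
5. I will report the 24-hour release for both treatments and their difference, with uncertainty from the replicates.

If the difference is negative, I can say that glucose reduced the release of native carbon as CO₂ over that day. I will put the time span in the column heading, since the figure does not establish long-term storage, and then send it on.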